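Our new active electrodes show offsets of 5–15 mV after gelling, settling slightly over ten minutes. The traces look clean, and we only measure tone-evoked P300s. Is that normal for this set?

Yes, offsets of 5 to 15 mV are normal for gelled active electrodes. They come from the electrochemical potentials where metal, gel and skin meet, and the slight settling is those contacts stabilising. A common working limit is about ±25 mV, though your manual has the figure for your model. A steady offset is removed by filtering and baseline correction, so it won't affect your P300s.

You can go ahead with a simple routine:

1. Gel the cap first, then give instructions and practice trials while it settles for five to ten minutes.

2. Note the offsets before recording. Stability matters more than size, so add gel and reseat any electrode that jumps, keeps drifting or exceeds the limit. If all channels shift together, check the reference and ground contacts, or their equivalents.

3. High-pass the continuous data at about 0.1 Hz before epoching, and use a 200 ms prestimulus baseline. Cutoffs much above 0.3 Hz can shrink and distort the P300.

Rinse the gel off promptly after each session and keep the tips away from other metals. If one electrode later reads high on several people, test the set in salt water as the manufacturer directs, which will separate an electrode fault from poor scalp contact.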